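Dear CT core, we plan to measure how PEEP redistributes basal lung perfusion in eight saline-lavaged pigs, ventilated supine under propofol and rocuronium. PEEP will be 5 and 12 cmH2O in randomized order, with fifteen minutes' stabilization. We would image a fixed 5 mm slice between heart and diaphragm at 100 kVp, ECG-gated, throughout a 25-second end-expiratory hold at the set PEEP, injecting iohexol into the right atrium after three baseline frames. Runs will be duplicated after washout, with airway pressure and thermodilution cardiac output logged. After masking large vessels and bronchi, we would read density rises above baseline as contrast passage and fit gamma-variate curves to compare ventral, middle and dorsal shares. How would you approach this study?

Your analysis needs iodine to be the only thing changing lung density during the scan, so I am asking what else each step does. Iohexol can briefly alter vascular tone, but a small bolus should act similarly at both pressures. Residual contrast is largely handled by washout and fresh baselines. Streaks from the right heart are less troubling in a slice below it, while gating and rocuronium limit motion. PEEP will shift the anatomy within a fixed slice, which limits the comparison to broad regions, as you intend.

The breath hold worries me more. It stops motion, but it also removes the tidal inflations that reopen unstable units. Lavage has stripped out surfactant, so dependent lung can keep collapsing over those 25 seconds, helped by continuing oxygen absorption, especially at a high inspired fraction. Steady airway pressure would not exclude this, because gas behind closed airways is absorbed unseen.

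Replacing air with tissue raises attenuation just as iodine does. As a rough estimate, losing five percentage points of gas fraction adds 50 HU, which could rival the parenchymal enhancement. Three early frames cannot reliably predict that drift, and a gamma-variate fit could absorb it into a plausible peak or tail. It should be greatest dorsally at 5 cmH2O, so it could masquerade as the very redistribution you want to measure. Randomization and duplicate runs would simply reproduce the bias.

I would proceed with one addition: acquire a matched 25-second hold without contrast in each pig at each PEEP, using the same inspired oxygen and preceding ventilation, and subtract its regional time course before fitting. I am fairly confident that the drift is a real risk, though unsure of its size. Flat curves would support your original reading, whereas drift rivaling the enhancement would leave the dorsal shares uncertain even after correction.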